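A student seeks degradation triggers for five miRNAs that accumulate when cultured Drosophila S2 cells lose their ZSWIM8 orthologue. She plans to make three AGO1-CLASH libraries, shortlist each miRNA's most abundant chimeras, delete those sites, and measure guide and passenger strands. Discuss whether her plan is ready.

A good answer notes that she selects on binding but wants degradation, and that partial progress can exaggerate success. Cholesterol can similarly get hormone-deficient larvae through one moult without restoring development.

The error arises when the early sign fails to track the outcome. In mammals it can, probably because ordinary targets bind without extensive 3′ pairing. Conserved seed and 3′ pairing, ranked by 3′-region energy, is then preferred, though conflicting reports mean checking against known triggers.

However, she uses cultured fly cells, where triggers often are the most abundant chimeras. Counts are a useful guide there, so she should shortlist by abundance and make her deletions as planned.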